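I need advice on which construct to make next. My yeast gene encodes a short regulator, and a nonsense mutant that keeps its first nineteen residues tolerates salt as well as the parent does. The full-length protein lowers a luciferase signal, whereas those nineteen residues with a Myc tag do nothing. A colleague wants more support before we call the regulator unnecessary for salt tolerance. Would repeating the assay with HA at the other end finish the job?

A second fusion would leave the same gap. A peptide this short may work on its own yet fail with a tag at either end, because the addition can disturb folding, binding or localization. Spend the cloning effort on a true null.

1. Inspect the gene for downstream in-frame starts, then design an allele with no possible product. Removing every in-frame start keeps the RNA similar, whereas removing only the first may leave a shorter protein.
2. Run the key comparison, which is the exact untagged nonsense allele against that null. Include wild type and empty vector in the same luciferase experiment.
3. Normalize the readings and compute retained activity as (null − mutant)/(null − wild type). Around zero supports loss. Around one or higher means the fragment works and the Myc fusion misled you.
4. Put the null on salt. If it alone is sensitive, try rescue with the untagged fragment. If it grows normally, the regulator is dispensable there.

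Evidence for such hidden activity is limited to a single protein, and its frequency is unknown. For now, report that truncation caused no detectable defect and that the requirement remains unresolved.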